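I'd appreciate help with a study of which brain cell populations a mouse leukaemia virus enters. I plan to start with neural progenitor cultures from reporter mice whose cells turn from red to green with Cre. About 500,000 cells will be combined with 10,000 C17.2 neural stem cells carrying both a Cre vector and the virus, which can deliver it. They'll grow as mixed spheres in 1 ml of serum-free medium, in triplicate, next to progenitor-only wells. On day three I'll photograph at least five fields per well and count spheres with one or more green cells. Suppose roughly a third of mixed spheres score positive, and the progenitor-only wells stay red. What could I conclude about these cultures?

Only the progenitors carry the reporter, so a green cell means Cre reached a progenitor nucleus. Your red controls exclude appreciable spontaneous switching, but they lack donor cells and Cre as well as virus. Any nonviral transfer, through cell fusion or vesicles, therefore won't cancel in the comparison.

Could that explain a third of spheres? Assuming roughly 100 to 500 cells per sphere, you would have 1,000 to 5,000 spheres and need at least 300 to 1,700 transfer events. That is about 3 to 17 per hundred donors seeded, early enough to turn green by day three. Spontaneous fusion and functional vesicle transfer are normally much rarer, whereas retrovirus released beside dividing progenitors could readily achieve this. C17.2 cells carrying Cre without virus would measure that background directly.

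The scoring limits you more. One green cell counts the same as fifty, and spheres merge, so the percentage depends on sphere size and donor distribution. A third of spheres could represent well under 1% of cells.

You could conclude that the donors deliver functional Cre and that these cultures most likely contain progenitors susceptible to viral entry and vector expression. That supports going ahead with the reporter system. It would not establish the fraction of cells infected, whether they produce virus, or which populations they belong to. For frequency and identity, dissociate the spheres and count green cells alongside lineage markers.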